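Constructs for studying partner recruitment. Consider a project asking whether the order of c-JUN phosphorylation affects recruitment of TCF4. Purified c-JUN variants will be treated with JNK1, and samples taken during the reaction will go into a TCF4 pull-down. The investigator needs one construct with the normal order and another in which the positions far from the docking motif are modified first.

Downstream of the docking motif, purified c-JUN's phosphorylation order depends more on local sequence than on distance. Merely repositioning the motif can thus leave the order intact and make a negative pull-down meaningless. Sites left upstream are strongly suppressed.

Since laboratories reach differing answers here, first follow phosphorylation over time in wild type and a construct with the serine and threonine segments interchanged, both downstream. Transplant complete segments if order travels with sequence, alter spacing if it stays with position, and combine these if the outcome is mixed. Test TCF4 recruitment only after confirming the intended order.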